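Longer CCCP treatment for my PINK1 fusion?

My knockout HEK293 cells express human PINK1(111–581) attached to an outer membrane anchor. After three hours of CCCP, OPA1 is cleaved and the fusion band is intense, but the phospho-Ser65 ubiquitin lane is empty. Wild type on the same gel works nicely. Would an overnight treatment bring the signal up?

Treating for longer assumes that accumulated PINK1 is ready to activate, but anchored PINK1 can stay undetectably active despite depolarization. It probably needs to engage the TOM import complex, which anchoring skips. Replace the anchor with an HSP60 presequence, keeping everything from Ile111 so the predicted helix can pack against the C-terminal extension. Expect that version to respond to CCCP. Findings vary between labs, and some report Parkin recruitment by anchored fusions, so check by blotting both constructs at matched expression after three hours of vehicle or 10 µM CCCP.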